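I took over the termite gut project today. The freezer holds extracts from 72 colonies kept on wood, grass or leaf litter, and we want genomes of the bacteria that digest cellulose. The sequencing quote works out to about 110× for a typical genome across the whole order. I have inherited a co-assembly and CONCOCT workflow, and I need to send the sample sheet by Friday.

The natural move is to sequence all 72, but that gives me about 1.5× each, where chance and pseudocounts warp CONCOCT's log coverage profiles. I'll instead pick 12 colonies across the diets, at roughly 9×, and keep twelve separate coverage columns after co-assembly. If every colony must be included, I'll switch to MetaGen, whose multinomial mixture works on raw counts and benefits from extra samples. The evidence isn't consistent, so before Friday I'll simulate both designs and see which recovers the known genomes more accurately.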